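What else passes your selection? Mouse innate lymphoid cells are often counted as Rorc-reporter-positive cells without T cell receptors. Yet T cells share the reporter, and those with little surface receptor can make up much of the count.

Fly researchers meet something similar when a "brain" driver also switches on nerve cord neurons. Those probably produce a fall in sleep that gets read as the brain's rebound from extra sleep. Both selections are broader than advertised.

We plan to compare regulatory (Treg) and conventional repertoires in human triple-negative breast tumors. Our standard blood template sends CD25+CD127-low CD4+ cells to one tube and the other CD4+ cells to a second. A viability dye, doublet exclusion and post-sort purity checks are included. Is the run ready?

The template is being moved to a tissue that its validation never covered, where other cells can satisfy it and be mistaken for the target. The second tube is our overbroad selection, and Treg-like occupants would inflate its overlap with the first. Purity checks would pass them.

Limited evidence shows that CD25+CD127+ cells in breast tumors can resemble activated Tregs and join in much of the clone sharing. They may be intermediates, so retain them.

1. Collect three tubes: CD25-negative, CD25+CD127-low and CD25+CD127+.
2. Compare their FOXP3, CCR8, LAYN and CTLA4 expression.
3. Report each pairwise overlap by patient, pooling tubes only as a sensitivity analysis.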